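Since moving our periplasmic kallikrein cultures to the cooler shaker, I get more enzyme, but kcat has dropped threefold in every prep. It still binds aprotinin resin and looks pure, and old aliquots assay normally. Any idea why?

My best bet is that the temperature change raised yield at the expense of quality, leaving perhaps two thirds of the protein inactive and lowering your apparent kcat. Aprotinin can capture catalytically incompetent forms, so binding doesn't prove activity.

The exact defect is uncertain, but I'd first suspect incorrect signal peptide or propeptide processing at the higher yield. Kallikrein needs its exact mature N-terminus, and a few extra residues won't show on a gel. Next come incorrect disulphides, from overloaded folding machinery or different aeration.

Titrate old and new preps with the burst substrate MUGB. If kcat per active site matches, simply use the corrected concentrations. Intact mass will reveal misprocessing, while a nonreducing gel may show disulphide isomers.

To fix production, split one culture between both shakers and try weaker induction in the cooler one. Choose by specific activity rather than yield, then keep the same temperature and gene version for all preps you compare. Extend any activation step if precursor remains, or coexpress DsbC for disulphide trouble.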